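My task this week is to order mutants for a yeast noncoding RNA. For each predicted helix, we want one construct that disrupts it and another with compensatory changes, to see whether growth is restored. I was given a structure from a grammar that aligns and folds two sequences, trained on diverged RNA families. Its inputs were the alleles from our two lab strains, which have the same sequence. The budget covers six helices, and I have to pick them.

A rescue experiment only makes sense if the bases really pair, so what I care about is positive predictive value (PPV), the correct pairs divided by the predicted pairs. That is just what identical inputs can damage. Such a grammar seems to read conservation as support for pairing, and these alleles offer that support everywhere. Relative to folding one allele, I could lose around ten points of PPV without discovering more true pairs. Picking from this drawing risks wasting constructs.

Before ordering, I'll refold with a homolog from another yeast at about 55–80% identity and choose helices from that prediction. If none exists, I'll choose from the parent single-sequence grammar's fold. Pairs seen only in the two-strain run go to the bottom of my list.

I can't assume the size of the effect carries over to our RNA, because the evidence is slim. I'll run known structures alone, self-paired and with diverged partners, using identically trained grammars, and see whether self-pairing reduces PPV while the fraction of reference pairs recovered holds steady.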